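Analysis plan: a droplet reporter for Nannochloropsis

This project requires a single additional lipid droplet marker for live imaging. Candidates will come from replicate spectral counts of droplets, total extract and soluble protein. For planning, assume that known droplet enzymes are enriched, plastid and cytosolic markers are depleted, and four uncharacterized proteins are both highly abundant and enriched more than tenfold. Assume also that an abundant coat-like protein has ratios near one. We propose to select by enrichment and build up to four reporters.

Selection by enrichment will proceed as proposed. Its weakness matters when a project must recover droplet proteins broadly or has few promising candidates. In Lobosphaera incisa, such selection excludes the major droplet protein, which is plentiful but unenriched even though its fusion localizes to droplets in tobacco pollen tubes. For a catalogue, we would therefore also test our coat-like protein on the strength of its abundance.

This project is complete once one marker works, and four well-supported candidates already fill the available constructs. Leaving out a further droplet protein does not compromise the result. The other markers establish separation, so the coat-like protein's ratio will prompt no new isolation and will play no part in the threshold.

We will require at least two peptides, detection in every droplet replicate and more than tenfold enrichment against a control. The four abundant candidates will be expressed as fluorescent fusions in Nannochloropsis and imaged with a neutral lipid stain. We will adopt the first that consistently labels droplets.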